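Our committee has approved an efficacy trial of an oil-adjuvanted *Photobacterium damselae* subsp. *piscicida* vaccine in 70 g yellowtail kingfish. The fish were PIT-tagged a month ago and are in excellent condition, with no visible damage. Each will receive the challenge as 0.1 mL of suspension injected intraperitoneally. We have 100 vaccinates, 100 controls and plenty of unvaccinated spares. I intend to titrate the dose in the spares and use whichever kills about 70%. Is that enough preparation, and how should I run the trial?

Yes, an ordinary titration suits this trial. It tends to fail when intact kingfish are bathed briefly, because the bacterium seems to pass poorly through their skin and mucus, and those challenges need a small tail cut to make mortality track dose. You are injecting into the body cavity, which already takes the bacteria past that barrier and gives dose-dependent mortality. A cut would add harm for no benefit.

1. Run the titration about three weeks ahead, using spares from the same cohort. Allow about 20 fish per dose, divided between two tanks, and include a group given sterile diluent.
2. Space the doses tenfold and start very low, since as few as about ten injected cells can kill. Bath concentrations are no guide to injected doses.
3. Confirm that deaths increase with dose in both replicates, then take the dose giving roughly 60–80% mortality. If every dose exceeds that, repeat with a lower range.
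4. For the main challenge, anesthetize the fish and inject 0.1 mL at the same site in each, keeping the operator unaware of treatment. Plate the suspension to establish what was delivered.
5. Put equal numbers of vaccinates and controls in each tank at about 22°C, for example 25 of each in four tanks. Their tag wounds have had time to heal, and spread to uninjured fish appears minor. Sharing water prevents one bad tank from looking like a treatment effect.
6. Include diluent-injected fish to reveal handling losses, and note any fish that is dropped or bruised.
7. Inspect the tanks frequently, euthanizing moribund fish and counting them as deaths. Use kidney culture and PCR on these fish and on survivors.
8. Report relative percent survival, which is 100 × (1 − vaccinated mortality/control mortality).

Describe the outcome as protection against injected challenge, since this route does not assess defenses in the skin.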